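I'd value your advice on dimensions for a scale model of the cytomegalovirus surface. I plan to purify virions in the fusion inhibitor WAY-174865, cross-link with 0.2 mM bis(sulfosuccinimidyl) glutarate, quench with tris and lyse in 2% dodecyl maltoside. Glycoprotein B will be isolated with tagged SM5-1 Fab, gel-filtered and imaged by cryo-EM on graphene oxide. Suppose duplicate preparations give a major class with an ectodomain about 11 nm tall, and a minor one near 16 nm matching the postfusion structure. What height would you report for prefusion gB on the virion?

The main concern is that stabilization could create a compact shape that gB does not normally adopt. WAY-174865 is added while the protein is still in the viral envelope, where a fusion inhibitor should hold an existing state. It could shift nearby helices, but changing the height by several nanometres would require whole domains to rearrange. The glutarate cross-linker spans only about 0.8 nm and joins amines that already come close together. At 0.2 mM it may restrict flexing and neutralize some lysines, but it is unlikely to build a new, uniform architecture. Tris consumes the remaining ester and caps half-reacted linkers without adding bridges.

The later steps act on an already stabilized trimer. Dodecyl maltoside replaces the bilayer and could disturb the membrane-proximal segments, making the position of the membrane surface less certain than the ectodomain length. SM5-1 Fab binds domain II, which is accessible in both conformations, and its density and tag are excluded from the measurement. Affinity capture and gel filtration may change the proportions of the classes, but hardly their dimensions. Graphene oxide can favour certain orientations and blur the map along one axis, but flattening a 16 nm trimer into a well-defined 11 nm one is implausible.

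The usual consequence of mishandling gB is irreversible conversion to the longer postfusion form. That form appears here as a separate class of the expected size, which also provides an internal check on scale.

The height to report for prefusion gB is about 11 nm for the ectodomain. The membrane-proximal region lies partly in the bilayer and might add roughly 1 to 2 nm, depending on the baseline chosen. The model can use 11 nm for prefusion spikes and 16 nm for postfusion ones, without treating the class proportions as their abundance on the virion.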